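Lysine-to-arginine changes and phenylalanine substitutions are both meant to prevent a modification cleanly. I read first about phenylalanine, which should mimic unphosphorylated tyrosine. In a bacterial kinase's tail it can mimic phosphorylation, probably by breaking a subunit contact that needs the hydroxyl.

Removing GFP's lysines should spare ribosome-stalled chains from degradation in yeast, revealing their aggregation. Instead the reporter is scarce, possibly misfolded, and plain extracts show no aggregates. In both cases the discarded part apparently had another job.

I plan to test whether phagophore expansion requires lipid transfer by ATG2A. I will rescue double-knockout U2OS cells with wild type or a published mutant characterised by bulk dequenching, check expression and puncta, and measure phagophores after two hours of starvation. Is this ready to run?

I am also assuming that the residues I replace have only one job. Their second could be membrane tethering, in which case I would blame stunted phagophores entirely on transfer. Some published ATG2A transfer mutants reportedly tether poorly, although the evidence is scant.

So failed rescue wouldn't yet prove my point. Expression and puncta cannot show capture of a second membrane, and poor capture also reduces dequenching. I will first look for tethering data on this exact mutant. Failing that, I will titrate both purified proteins for fluorescent liposome capture on membrane-coated beads, with a no-protein control. I can claim a transfer requirement only if tethering holds up.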